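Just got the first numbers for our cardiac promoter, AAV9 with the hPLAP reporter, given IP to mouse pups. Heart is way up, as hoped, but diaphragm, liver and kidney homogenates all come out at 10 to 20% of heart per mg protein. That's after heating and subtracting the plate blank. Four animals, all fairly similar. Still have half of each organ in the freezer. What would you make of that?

My best bet is real expression in diaphragm and liver, and background in kidney. A plate blank cannot exclude endogenous phosphatase that survived heating, so check that first.

AAV9 given IP bathes the diaphragm and loads the liver heavily, and many cardiac promoters have some activity in neonatal skeletal muscle. A little leak from many genomes could give your numbers. Kidney is usually less well transduced, and its endogenous activity can stay high despite an hour at 65 °C and L-homoarginine, making a specific promoter look leaky.

Background may vary with age and strain, so run the same organs from several matched vehicle-treated or uninjected mice beside yours, heating everything in a 65 °C water bath for an hour. If those read similarly, it is background. You can add about 1 mM levamisole, which largely spares PLAP, but it may not clear kidney. Subtract each organ's own control value.

Then divide the frozen halves without thawing them. Use one piece for vector genome qPCR and the other for heated cryosections stained with BCIP/NBT, to see which cells express. High liver copies with little activity per copy would mean the promoter is quite selective, while diaphragm approaching heart per copy would indicate real skeletal muscle activity. Call kidney positive only if it exceeds controls and staining or reporter mRNA agrees. If it matches controls and does not stain, exclude it from the specificity comparison and say why.

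If the leak matters, try a lower dose, switch to temporal vein injection in newborns to reduce direct diaphragm exposure, and add miR-122 target sites to the 3' UTR to suppress liver expression.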